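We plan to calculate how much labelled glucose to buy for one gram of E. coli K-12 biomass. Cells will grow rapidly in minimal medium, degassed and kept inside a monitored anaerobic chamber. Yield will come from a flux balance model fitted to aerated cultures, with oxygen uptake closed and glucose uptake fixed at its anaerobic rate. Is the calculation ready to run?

Stray oxygen is the usual worry, but degassed medium in a monitored chamber answers it. Less visible is that numbers fitted in one state are serving in another, where they go on describing the first. A disc-test cutoff shared across staphylococci, for instance, can miss antibiotic resistance in one species, probably because its clear zones start out unusually large.

Here the carried-over number is ATP maintenance. Charged at the aerobic rate, simulated cells ferment too much glucose for each gram they build, so we could buy far more label than necessary.

Revise the model first. The combined maintenance cost is about 70 mmol ATP/gDW/h in fast aerobic growth, but roughly 20 in fermentation, nearly whatever the growth rate. Put about 20 in the maintenance reaction's lower bound and reduce the biomass reaction's growth-associated cost to near zero, preserving ATP used as a building block. Since published experience is mixed, confirm the yield with unlabelled glucose before ordering.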